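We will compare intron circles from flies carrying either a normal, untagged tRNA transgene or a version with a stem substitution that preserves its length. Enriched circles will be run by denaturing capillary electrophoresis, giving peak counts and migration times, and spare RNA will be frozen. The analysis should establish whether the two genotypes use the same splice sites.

Peaks arise from RNA mobility, which does not directly report cut positions. On urea gels, one tagged fly tRNA circle shifts with its junction unchanged. That isn't established for untagged circles or capillaries, so we will check ours.

We will reverse transcribe both samples, amplify with divergent primers, sequence the junctions and align each to its own precursor. Paired peaks will be assigned a shared junction only after separate testing. Differing junctions will be mapped. If they match, we will report any shift as unexplained, with no detected splice-site change.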